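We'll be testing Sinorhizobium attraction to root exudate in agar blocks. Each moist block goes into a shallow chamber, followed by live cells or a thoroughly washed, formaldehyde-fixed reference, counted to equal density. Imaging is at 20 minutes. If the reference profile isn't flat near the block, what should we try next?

Losing cells during fixation is the usual concern, but you're matching the counts afterwards. I'd focus on asking inert particles to reach a surface that is already wet. Added liquid may slide past the existing film, which swimmers can enter quickly and dead cells only slowly.

Your fixed cells would then be scarce beside the agar, making even indifferent live cells seem attracted.

Non-swimming E. coli can leave such a gap around agarose, probably for that reason, but your system needs its own check. Load fixed cells, cell-sized beads and live cells around separate buffer-only blocks. A loading gap should appear at once with the first two, and be entered by the third. If so, drop the fixed reference. Use live swimmers around buffer blocks as the baseline, imaged at 20 minutes, counted in 10 µm bands from the agar edge, and normalised to their distant plateau.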